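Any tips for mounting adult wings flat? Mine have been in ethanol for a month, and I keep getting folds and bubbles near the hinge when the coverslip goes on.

Try rehydrating them first, since a month in ethanol leaves wings stiff, and trim off the hinge. Any attached thorax props up the coverslip and traps air just where you're seeing it.

Move the flies through 50% ethanol into water with 0.1% Triton or Tween, allowing about ten minutes in each, or leave them overnight in 3:1 ethanol to glycerol if they're very brittle. Cut each wing off close to the body, keeping any landmarks you measure from, and handle it only by the base.

Spread about 20 µl of 80% glycerol on a slide, blot the wings briefly and slide five to ten into it, all the same way up. Tease out folds with a fine needle. Lower a 22 mm coverslip slowly from the hinge side so that air is pushed out past the tips. Add a 10 to 20 g weight overnight (a steel nut works well), then seal with nail varnish. If the wings drift or curl, use less medium.

For permanent slides, go from isopropanol into Euparal instead, keeping water out, and leave them weighted at about 55°C for a day or two. Small bubbles often disappear as it sets, so wait before remounting. Sharp creases acquired in the tube rarely come out, so mount a few spares.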